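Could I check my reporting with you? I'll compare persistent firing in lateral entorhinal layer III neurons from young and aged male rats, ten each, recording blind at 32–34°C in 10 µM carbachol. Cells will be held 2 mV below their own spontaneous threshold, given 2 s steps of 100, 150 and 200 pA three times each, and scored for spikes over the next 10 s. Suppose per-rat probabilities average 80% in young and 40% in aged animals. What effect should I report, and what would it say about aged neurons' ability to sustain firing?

I picture what one of these neurons experiences. It sits in warm carbachol, with muscarinic signalling priming a calcium-activated cation current, and is held just short of firing. A step drives two seconds of spikes and calcium entry. When the step ends, the resulting inward current competes with the afterhyperpolarisation, and firing continues if it wins. Holding each cell relative to its own threshold largely removes the possibility that aged cells simply start farther away.

Could an aged cell receive a weaker trigger? Lower input resistance or stronger adaptation could give it fewer spikes for the same current. To halve the probability, though, that shortfall would have to leave many aged cells below the calcium requirement. Starting 2 mV from threshold, 100–200 pA for two seconds should produce substantial trains in both groups, so a modest difference in count is unlikely to explain the whole gap. Your recordings already allow a check: compare trials with overlapping spike counts, and see whether the deficit remains at 200 pA.

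I also think about the waiting. If these are whole-cell recordings, the neuron is gradually dialysed, and repeated bouts of firing can change its next response. However, nine steps make a short protocol, and carbachol responses generally last long enough for that. Rundown would have to be much faster in aged cells to create this result, and nothing given suggests that, provided timing is similar.

I would report a 40 percentage point reduction in persistent firing probability, from 80% to 40%, or half the young value, with a confidence interval based on ten rats per group. It supports a reduced ability of aged layer III neurons to keep firing after a stimulus under cholinergic activation in vitro. It does not mean that they fire half as fast or half as long once started, which would require analysing the successful trials separately.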